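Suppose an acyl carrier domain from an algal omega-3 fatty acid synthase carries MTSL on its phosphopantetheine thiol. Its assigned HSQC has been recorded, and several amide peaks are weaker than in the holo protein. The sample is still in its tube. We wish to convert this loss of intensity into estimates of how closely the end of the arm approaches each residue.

Most people would first divide these intensities by those of a separate sample bearing diamagnetic ATSL. Consider what that assumes.

Peak height scales with population p and inversely with linewidth, so I ∝ p·exp(−R₂t)/R₂, where t is the time protons spend transverse during transfers. The radical adds Γ₂, proportional to ⟨r⁻⁶⟩. For equal concentrations and intrinsic R₂,

I(para)/I(ref) = [p(para)/p(ref)] × R₂exp(−Γ₂t)/(R₂ + Γ₂).

The populations cancel only when conformations match. ATSL can restrict a flexible arm into two long-lived states with one mass, splitting the most useful peaks. If p(ref) is near one half, the ratio doubles, Γ₂ is underestimated and r is overestimated.

We therefore need the smallest possible change, the single hydrogen added by reduction. After completing all paramagnetic measurements, treat that sample with fivefold excess ascorbic acid from a 200 mM stock for two hours at 25 °C. Check the pH, let peak recovery plateau, and remeasure. Relaxation series then give Γ₂ = R₂(para) − R₂(reduced) directly.

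How often ATSL misbehaves is unknown, so compare any reference with holo and discard it if peaks are doubled.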